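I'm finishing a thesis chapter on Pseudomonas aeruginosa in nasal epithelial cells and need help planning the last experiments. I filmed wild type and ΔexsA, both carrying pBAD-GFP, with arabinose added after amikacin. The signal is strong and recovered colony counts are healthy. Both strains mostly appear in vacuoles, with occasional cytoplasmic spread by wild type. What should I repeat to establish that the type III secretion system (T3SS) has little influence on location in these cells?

Hold that conclusion for now. Turning on pBAD-GFP with arabinose can itself cut secretion and cytoplasmic spread, whereas ΔexsA has no spread to lose. More identical replicates would preserve that bias.

Your next run needs three groups: wild type carrying a T3SS-promoter GFP reporter, your existing wild type, and your existing mutant, which cannot express the reporter.

Use a multiplicity of 10 throughout. Move to medium with amikacin at 200 µg/mL and propidium iodide after 3 hours. Thirty minutes on, bring just the two pBAD-GFP groups to 1% L-arabinose. Photograph every hour from hour 4 until hour 20, counting the proportion of invaded, dye-excluding cells with cytoplasmic spread. Disregard relative brightness.

Reporter wild type against induced mutant is your main comparison. The two wild-type groups show how much labeling matters, which needs checking because the evidence comes from only one construct in one background.

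The reporter errs the other way by missing T3SS-off bacteria in vacuoles. Restrict your claim to T3SS-expressing bacteria, or recover the whole population with inside/outside antibody staining in matched fixed wells.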